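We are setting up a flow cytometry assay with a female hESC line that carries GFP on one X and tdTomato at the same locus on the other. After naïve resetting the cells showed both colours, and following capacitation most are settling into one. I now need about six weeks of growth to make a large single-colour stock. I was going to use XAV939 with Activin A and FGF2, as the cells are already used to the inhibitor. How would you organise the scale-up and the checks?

The main change I would make is to grow the stock in E8. Your proposed medium, XAF, keeps Wnt inhibited but lets the inactive X erode sooner, and six weeks could cost you much of your XIST. The cytometer may miss this, because your reporter locus could stay silent while other genes reactivate.

Freeze vials and save RNA and coverslips today. Then move to E8 on Geltrex at 5% oxygen, and compare XIST with today's level every few passages.

Alongside flow, stain for H3K27me3 with XIST and XACT RNA-FISH now, at week three and at harvest. Accept nuclei in which the XIST cloud sits on an H3K27me3 domain, even if both chromosomes express XACT, as recently silenced ones sometimes do. Count nuclei with neither domain and biallelic XACT as eroded.

Stop once you have enough cells, and thaw afresh if erosion keeps increasing, because E8 cultures eventually erode too. This advice has little replication behind it, so run a small XAF flask from the same batch to see how your line behaves.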